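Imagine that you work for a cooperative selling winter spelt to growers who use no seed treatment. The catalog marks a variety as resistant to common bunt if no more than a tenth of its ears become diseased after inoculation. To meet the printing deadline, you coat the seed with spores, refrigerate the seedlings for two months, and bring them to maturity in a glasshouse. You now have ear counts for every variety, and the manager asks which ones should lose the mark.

Each bunted ear arises because the fungus entered a seedling and kept pace with its growth, and the surroundings influence that contest. Long, unbroken chilling followed by indoor growth can make field-resistant plants fail, so the one-tenth rule cannot simply move indoors. The evidence is modest and comes from bread wheat, so check your spelt directly. Using the same spores, sow replicated outdoor plots in two autumns, with resistant and susceptible controls. Remove the mark only where bunted ears repeatedly exceed 10% in those plots. Until then, a glasshouse failure remains unconfirmed.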